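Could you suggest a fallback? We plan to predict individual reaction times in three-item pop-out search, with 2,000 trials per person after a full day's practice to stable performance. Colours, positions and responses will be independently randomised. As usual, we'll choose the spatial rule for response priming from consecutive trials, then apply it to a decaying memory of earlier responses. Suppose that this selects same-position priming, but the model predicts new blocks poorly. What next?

Continued learning would be the usual suspect, but your observers will already have reached stable performance. Look instead at where you take a rule found at the shortest delay and extend it to all the longer ones. A model built that way can't discover that older events act differently, because you have excluded the possibility before fitting.

Your rule gives every past response zero weight at other positions. That can be accurate one trial back and wrong from two trials back onward, where some transfer can emerge. The evidence is modest and the reason unknown, so this is a candidate for your misfit. If it applies, you would be writing off real priming as noise.

Let the whole history choose the spatial rule. First code eight lags on the unfiltered sequence and fit them jointly, including colour and position history. Plot the switch-minus-repeat benefit by lag for same and different positions, with confidence intervals.

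Then refit your memory model three ways: same position only, equal transfer everywhere, and a weight of exp(−d/σ) for targets a distance d apart. Estimate retention and σ for each person by maximum likelihood, and compare AIC. Expect the advantage over a no-history model to shrink on new blocks, perhaps by half. Even if the graded version wins, lay its predictions over your lag plot, and look for too much transfer at lag one and too little afterwards.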